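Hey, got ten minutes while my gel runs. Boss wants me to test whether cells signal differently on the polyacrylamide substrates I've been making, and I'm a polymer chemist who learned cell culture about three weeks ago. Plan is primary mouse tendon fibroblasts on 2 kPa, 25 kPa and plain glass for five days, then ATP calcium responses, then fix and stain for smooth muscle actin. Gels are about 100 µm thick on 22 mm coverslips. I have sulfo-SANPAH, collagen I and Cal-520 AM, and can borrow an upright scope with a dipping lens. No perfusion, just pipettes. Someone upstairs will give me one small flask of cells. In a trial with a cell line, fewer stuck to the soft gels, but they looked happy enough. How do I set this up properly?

Your plan works, but match the attached cell density across substrates, because crowding affects both calcium responses and smooth muscle actin and could masquerade as stiffness.

1. Ask for the lowest passage available, since plastic activates fibroblasts. Aim for three coverslips per substrate, plus a staining control.

2. Soak the gels overnight to remove monomer. Cover with fresh 0.5 mg/mL sulfo-SANPAH in 50 mM HEPES, pH 8.5, expose to 365 nm UV for about ten minutes, rinse and repeat. Coat gels and glass with 0.1 mg/mL collagen overnight at 4 °C, then rinse, UV sterilize and equilibrate in medium.

3. Seed around 5,000 cells per cm², roughly 20,000 to 25,000 per coverslip, in a 300 µL drop. Top up after two hours. Add extra on soft gels according to your trial's losses, and count fields on days one and five. Using 2% serum after attachment limits overgrowth on stiff surfaces.

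4. Load with 4 µM Cal-520 AM and 0.02% Pluronic F-127 for an hour at 37 °C. Wash and rest for 20 minutes in HEPES-buffered saline containing calcium.

5. Anchor the coverslip in a dish with vacuum grease and add 2 mL buffer. Using GFP settings, record one frame per second. After a minute, gently add 1 mL buffer, since pipetting alone can trigger responses. Once quiet, add 1 mL of 400 µM ATP for 100 µM final and record for three minutes. Use each coverslip once.

6. Fix in 4% formaldehyde for 15 minutes, permeabilize with 0.1% Triton, block, and stain for smooth muscle actin and nuclei. Keep the gels wet, and omit primary antibody on the control.

Compare the percentage responding and peak change over baseline. If densities diverge, add a glass density series next time. One flask is a pilot, so plan on at least three independent isolations eventually.

Rehearse with the cell line first, because pipetting under a dipping lens without losing focus takes practice.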